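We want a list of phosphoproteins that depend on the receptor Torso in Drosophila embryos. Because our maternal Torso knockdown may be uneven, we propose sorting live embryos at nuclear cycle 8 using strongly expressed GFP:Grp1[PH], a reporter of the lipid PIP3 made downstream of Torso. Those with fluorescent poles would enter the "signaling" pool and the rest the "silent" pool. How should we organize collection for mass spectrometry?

Test your sorting rule on embryos from torso mutant mothers before collecting anything. At strong expression, this reporter accumulates at both poles of early Drosophila embryos lacking Torso, so silent embryos could fill your signaling pool. Image a few mutants and wild types side-on at cycle 8 under identical conditions. Sort as proposed only if the mutants lose polar fluorescence. Otherwise, pool by maternal genotype, and confirm the knockdown by staining siblings at cycles 13–14 for activated ERK, a downstream signal that leaves the poles when Torso is depleted.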